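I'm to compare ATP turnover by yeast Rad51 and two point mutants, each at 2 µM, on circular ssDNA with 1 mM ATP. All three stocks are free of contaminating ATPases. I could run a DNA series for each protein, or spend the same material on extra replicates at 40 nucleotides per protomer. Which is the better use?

A stray ATPase would be the usual worry, but these stocks are clean. What bothers me is trusting one very high setting, because output often turns downward when a process is forced. In simulations of graphene ribbon growth, slightly weakening carbon–hydrogen bonds helps molecules fuse, while weakening them greatly gives curled cages.

My forcing agent is DNA. If a surplus slows wild type more than the mutants, I could call them normal, however many replicates I ran.

Human RAD51 does lose activity beyond its DNA optimum, which can hide a nearly twofold defect. Yeast Rad51 may simply plateau, so I'll run the series to find out: 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer, plus 40. I'll compare rates at wild type's optimum, looking first near three, and test binding directly for any mutant that peaks later.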